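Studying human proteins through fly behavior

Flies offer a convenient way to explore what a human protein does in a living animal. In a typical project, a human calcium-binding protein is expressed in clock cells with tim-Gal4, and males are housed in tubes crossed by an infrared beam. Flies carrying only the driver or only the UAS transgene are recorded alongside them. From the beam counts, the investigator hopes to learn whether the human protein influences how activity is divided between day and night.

The deciding comparison is with flies that make an unrelated protein. With tim-Gal4, even β-galactosidase or luciferase can shift day/night activity while free-running period and rhythm strength stay normal. Parental controls make no Gal4-driven protein, so they cannot expose this artifact, which may account for the whole effect.

Cross the driver to the human construct, UAS-lacZ and UAS-luciferase, matching background, copy number and, where possible, vector and insertion site. Add the outcrossed driver and all three outcrossed UAS lines. Record these seven genotypes together, about 32 flies each, for five days in light-dark and at least four in darkness.

For each fly and lighting condition, calculate (D − N)/(D + N) from mean day and night activity, and inspect D and N too. Estimate the artifact by comparing each unrelated protein with its parental controls. Claim specificity only if ANOVA with Tukey's test consistently separates the human protein from both unrelated proteins and its own parental controls, and UAS-only differences do not explain the gap. The evidence covers only males with tim-Gal4, so use these crosses to check females or other drivers.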